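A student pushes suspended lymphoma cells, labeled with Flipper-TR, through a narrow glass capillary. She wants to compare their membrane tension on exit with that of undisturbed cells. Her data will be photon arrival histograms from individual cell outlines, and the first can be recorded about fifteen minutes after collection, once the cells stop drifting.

Tension alters lipid packing, which sets the probe's lifetime. Suppose deformation raises that lifetime by Δ and, for illustration, recovery is exponential with time constant T. After a delay d, the remaining difference is Δ·exp(−d/T). When T is a few minutes, waiting fifteen leaves almost nothing.

Paraformaldehyde can preserve some fraction r of the difference present at fixation time f. Against identically fixed controls, we therefore expect:

D ≈ r·Δ·exp(−f/T).

Three rules follow.

First, minimize f. Stain live cells beforehand (1 µM, 40 minutes, 37 °C), then fix immediately on exit (4% paraformaldehyde, 15 minutes, room temperature). Rinse twice, image equators after matched delays, and take the photon-dominant lifetime from a biexponential fit. Postponing fixation should bring D toward zero.

Second, D = 0 could mean either no response or no preservation. Since preservation has little validation, also fix cells swollen in half-strength PBS alongside cells in full-strength PBS. Unless the swollen cells read higher, a null is uninterpretable.

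Third, r is unknown and composition also affects lifetime, so D supports only relative comparisons, never absolute tension.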